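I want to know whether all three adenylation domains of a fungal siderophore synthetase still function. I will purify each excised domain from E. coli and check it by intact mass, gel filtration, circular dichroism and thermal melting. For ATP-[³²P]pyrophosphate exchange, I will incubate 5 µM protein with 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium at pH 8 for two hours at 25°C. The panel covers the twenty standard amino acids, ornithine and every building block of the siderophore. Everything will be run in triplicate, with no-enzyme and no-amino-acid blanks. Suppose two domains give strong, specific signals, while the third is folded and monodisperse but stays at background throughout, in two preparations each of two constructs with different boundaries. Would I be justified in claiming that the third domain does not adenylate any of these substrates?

Two working domains show that the label, reagents and ATP recovery are sound. Correct mass, folding and monodispersity make a grossly damaged third protein unlikely, and agreement between preparations and boundaries weakens the case for an unlucky construct, although it cannot exclude dependence on neighbouring domains. Your panel includes every building block, and millimolar substrates with 5 µM protein for two hours should reveal even quite slow exchange.

But the counts come from labelled pyrophosphate entering ATP. For that to happen, the domain must form the aminoacyl adenylate, release the unlabelled pyrophosphate, bind a labelled one and run the reaction backwards, then release the ATP. Your claim concerns only the first step. A domain that holds its pyrophosphate tightly, or adopts a conformation after adenylation that prevents the reverse reaction, could activate its amino acid and still give background counts.

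Is that plausible here? Adenylation domains normally shelter their reactive intermediate and rotate a subdomain before passing the amino acid to a carrier protein. Your excised domain has no carrier to unload onto, so it could make one adenylate and stop. The other two domains cannot control for this, because the balance of these steps differs between enzymes. Both constructs would share the behaviour, every replicate would agree, and the protein would look perfectly healthy. A denaturing intact mass measurement would also lose the noncovalently bound intermediate. You could therefore report a dead domain, and infer that another must do its work, when it actually functions in the synthetase.

I cannot say that this is more likely than true inactivity, but your experiment does not distinguish them. For now, claim only that the excised domain shows no detectable exchange with these substrates. Before going further, measure the forward reaction by incubating it with ATP and the candidate amino acids without added pyrophosphate, then extracting and looking for the adenylate by LC-MS. Use enough protein to detect a single turnover, and process a working domain alongside it to show that the labile product survives your handling.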